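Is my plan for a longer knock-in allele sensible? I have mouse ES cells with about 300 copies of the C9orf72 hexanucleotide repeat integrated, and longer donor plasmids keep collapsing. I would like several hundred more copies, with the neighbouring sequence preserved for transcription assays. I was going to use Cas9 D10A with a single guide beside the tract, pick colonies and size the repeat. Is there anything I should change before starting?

Go ahead with the nickase. The time to doubt that choice is with triplet repeats such as FXN or TCF4, where an adjacent nick may give no detectable expansions. There you would start with a double-strand break from wild-type Cas9, which at FXN leaves most tracts alone and lengthens a few percent.

Your tract is the C9orf72 hexanucleotide. Nicking does expand it, and gains outnumber losses several times over. Cutting both strands there often causes contractions and deletions and usually leaves a small indel, which would work against your transcription assays.

Place the guide in unique sequence about 15 bp from the repeat, and try each side separately if you can. Subclone untreated cells in parallel. Size the clones against parental DNA, and never count a missing PCR product as an expansion. Confirm length, purity and mosaicism by long-read sequencing, and read both flanks.

Results differ between labs, so measure the expansion frequency p in your first batch. Picking ln(0.05)/ln(1−p) colonies then gives a 95% chance of at least one expansion.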